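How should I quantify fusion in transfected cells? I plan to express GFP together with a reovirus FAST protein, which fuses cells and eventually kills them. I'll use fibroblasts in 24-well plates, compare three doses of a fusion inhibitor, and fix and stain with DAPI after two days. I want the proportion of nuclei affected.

Best answer: Your handiest label has to survive a lethal process, and labels often become unreliable with injury. In damaged zebrafish retina, many apparent macrophages lack their usual reporter, possibly because they turn it down or express it slowly.

Your oldest syncytia might similarly lack GFP, as dying ones do in mouse hepatitis virus infection. Outlining green objects would then undercount fusion, probably most without drug, and understate inhibition. For FAST proteins, treat this as a suspicion to test.

Detect syncytia independently, as clusters of DAPI-stained nuclei. Validate the cutoffs against hand-marked syncytia and equally dense GFP-only cultures, then overlay GFP to see how many clusters are dark at each dose. Report the proportion of nuclei in syncytia alongside GFP area and cell number.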